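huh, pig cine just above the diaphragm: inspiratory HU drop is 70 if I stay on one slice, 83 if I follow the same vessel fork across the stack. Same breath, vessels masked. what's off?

Probably nothing is off. The lung near the diaphragm moves caudally on inspiration, so a fixed slice sees different tissue at each phase, while following the fork keeps you on roughly the same tissue. In pigs, lung at this level tends to get denser towards the hila, so the tissue arriving in your slice masks part of the drop. A 13 HU gap is quite plausible there.

That gradient may not hold in every preparation, so I'd check these in order:

1. On the inspiratory frame, regress mean HU on position across three adjacent slices to get the gradient in HU/mm, positive if denser cranially. Multiply by the fork's caudal movement in mm. If both methods start from the same expiratory ROI, this should roughly account for the 13 HU, and a smooth trend supports ordinary through-plane motion.
2. If there's an abrupt jump, look for diaphragm partial volume or motion streaks in the ROI. Erode its edge by 2 to 3 mm and rerun.
3. If the gap is sensitive to the vessel mask, dilate that by a voxel or two in both phases, since vessel edges can leak in differently on different slices.

Use the tracked 83 for how much that piece of lung aerates, and the fixed 70, which is probably conservative, for comparison with single-slice studies. Repeat on a few forks and breaths to get the spread, and keep one method across conditions, because the gap can change with tidal volume and PEEP. For whole regional maps, use deformable registration.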